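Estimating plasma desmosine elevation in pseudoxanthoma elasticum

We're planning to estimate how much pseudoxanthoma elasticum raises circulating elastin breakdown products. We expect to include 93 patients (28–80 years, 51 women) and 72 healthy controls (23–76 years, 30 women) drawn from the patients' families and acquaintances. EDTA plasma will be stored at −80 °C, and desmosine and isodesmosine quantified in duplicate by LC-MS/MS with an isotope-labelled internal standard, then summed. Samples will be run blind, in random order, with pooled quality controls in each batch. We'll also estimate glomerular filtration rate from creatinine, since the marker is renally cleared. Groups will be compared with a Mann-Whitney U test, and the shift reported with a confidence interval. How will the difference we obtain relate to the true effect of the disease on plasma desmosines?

Your assay should treat both groups alike, so the main question is whether they differ in something besides the disease. Age is the obvious candidate, since circulating desmosines tend to rise with it. However, your ranges overlap almost entirely, with endpoints only four or five years apart. Assuming a rough rise of 0.5–1% per year, a mean gap of a few years would contribute a few percent. Ranges don't guarantee similar means, but a large distortion would need a gap of a decade or more, which is unlikely among family and acquaintances. Women make up 55% of patients and 42% of controls, so even a 10% sex difference would shift the comparison by only about 1.3%.

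Reduced renal clearance could raise desmosines without extra elastin breakdown. Substantial renal impairment isn't typical of pseudoxanthoma elasticum, though, and your filtration estimates will reveal any imbalance.

Some relatives will be heterozygous ABCC6 carriers, which could narrow the difference. Carriers are generally unaffected or only mildly affected, and they form only part of your control group. If a third of controls carried a tenth of the patients' elevation, you would lose only about 3% of the effect.

I'd expect your shift to be a reasonable estimate of the true disease-associated elevation, with sampling uncertainty probably comparable to or larger than these biases. Report the Hodges–Lehmann shift and its interval as planned. A supporting regression of log concentration on group, age, sex and filtration rate should give a similar answer, and would matter mainly if the elevation is only a few percent.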